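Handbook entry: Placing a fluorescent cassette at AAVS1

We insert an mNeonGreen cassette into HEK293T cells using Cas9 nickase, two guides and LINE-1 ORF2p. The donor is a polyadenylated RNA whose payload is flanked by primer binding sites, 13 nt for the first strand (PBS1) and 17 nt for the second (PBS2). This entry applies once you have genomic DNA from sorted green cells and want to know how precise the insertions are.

The two junctions are not equally accurate. With sites this short, PBS1 may give only about half clean reads while PBS2 exceeds 95%. ORF2p favors poly(A) and extends mismatched primers, so the genomic flap apparently primes on the tail despite a perfect match nearby.

1. Sequence each junction separately in independent experiments, because faulty insertions still fluoresce.
2. Keep gel cuts and analysis windows wide, or you will lose insertions of tens of bases and 40–80 bp deletions.
3. Divide indel-free reads by all quality-passing reads per junction, since pooling hides the weaker end.
4. Compare common errors with the whole RNA. Tail priming adds the segment between PBS1 and the tail. Tally deletions separately, as their cause may differ.
5. If those additions dominate, rebuild with both sites near 30 nt. This is the main remedy, and it can give roughly 80% clean PBS1 reads at similar efficiency. Going to 50 nt can reduce yield.
6. Recheck both junctions and insertion rate, since these lengths rest on limited evidence. Use spanning long reads to catch payload deletions.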